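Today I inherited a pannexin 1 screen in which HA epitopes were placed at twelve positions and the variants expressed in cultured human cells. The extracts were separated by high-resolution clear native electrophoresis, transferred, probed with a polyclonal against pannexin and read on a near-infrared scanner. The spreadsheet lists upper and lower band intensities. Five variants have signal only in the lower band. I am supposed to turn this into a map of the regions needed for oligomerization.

These numbers arise when protein dissolves, survives electrophoresis, transfers and then binds antibody. That last step can depend on assembly state, whatever the gel or scanner. An insertion may destroy a dominant epitope while adjacent subunits conceal others, so even our polyclonal could light up the lower band and leave a real oligomer dark. I cannot treat band ratios as assembled fractions.

After checking surface delivery and solubility, I will load each extract on two native gels and probe one with the polyclonal and one with anti-HA. I need untagged, empty-vector and functional tagged controls. I will titrate both antibodies on native material, which may demand far more antibody than SDS blots do. A specific upper band with either probe shows that some oligomer forms.

HA can escape detection as well, so I will patch-clamp all five variants. Retained currents would point toward masked, rare or detergent-sensitive complexes, or possibly an active smaller form. A position goes on my map only if both probes find smaller species alone and currents change accordingly. Even there, the effect could be indirect.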